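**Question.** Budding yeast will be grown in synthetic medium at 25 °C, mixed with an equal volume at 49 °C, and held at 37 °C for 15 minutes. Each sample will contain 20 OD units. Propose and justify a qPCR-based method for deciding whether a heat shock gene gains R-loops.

**Model answer.** The target is a freshly formed, reversible association. Isolation procedures can break such associations, making them appear naturally absent. For instance, splitting ribosomes by removing magnesium also releases some true ribosomal proteins, which then look unbound.

Here DNA extraction is the disruptive step, and the risk is a false negative. S9.6 immunoprecipitation of purified DNA can miss acutely induced hybrids, probably owing to their instability, even when a constitutive locus tests positive.

I would therefore use R-ChIP. Express FLAG-tagged RNase H1, which binds hybrids, and crosslink it in unpelleted cells with 1% formaldehyde for 10 minutes at culture temperature. Quench, lyse, sonicate and immunoprecipitate with anti-FLAG. Gene-body signal supports R-loop formation if it increases after the shift and exceeds both intergenic and shifted empty-vector values.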